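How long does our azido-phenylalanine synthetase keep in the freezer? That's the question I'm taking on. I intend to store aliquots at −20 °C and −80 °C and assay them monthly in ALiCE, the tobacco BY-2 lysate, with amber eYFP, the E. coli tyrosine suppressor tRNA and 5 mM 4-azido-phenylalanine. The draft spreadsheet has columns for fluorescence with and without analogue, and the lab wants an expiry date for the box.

A stability assay has to lose its signal when the enzyme dies, and this one wouldn't. BY-2 lysate gives analogue-dependent readthrough with this tRNA even without added synthetase. I could plot a reassuring curve for months from spoiled aliquots.

Every time point therefore needs wells that get storage buffer instead of enzyme, with the tRNA and analogue still present. I'll add a column for those (H) beside the complete reactions (C), and another for amber-free eYFP (R). After subtracting the template-free blank, I'll plot (C − H)/R against storage time, using replicate aliquots.

Before anything goes into the freezer, I need a reproducible gain from fresh enzyme, or I'll have no decline to follow. If C and H coincide, I'll titrate synthetase from zero. If both are up near R, my first move will be to try lowering analogue or tRNA, and the zero-enzyme wells will tell me whether that opens a gap.

Then I'll fix an enzyme dose at which the gain still responds to dose, and base the expiry date on how long that gain holds.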